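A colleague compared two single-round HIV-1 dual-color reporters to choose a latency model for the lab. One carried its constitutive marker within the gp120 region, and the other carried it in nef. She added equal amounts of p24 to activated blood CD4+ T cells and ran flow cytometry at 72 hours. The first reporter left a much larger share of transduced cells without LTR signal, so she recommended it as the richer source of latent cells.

The gp120 region lies within the tat/rev intron. A promoter cassette there can cut Tat and Rev enough to silence most infected cells, so her selection criterion may favor a faulty reporter. I would default to the nef-position construct, whose cassette follows both second coding exons, despite its lack of Nef.

Equal p24 also does not ensure equal infection, and latency drops as the inoculum grows. She should titrate both stocks, calculate double positives as a fraction of all constitutive-marker-positive cells, and plot this against total infection. Deming fits over the shared range will accommodate error on both axes. The cultures should run past five days, since early silence is often temporary.

Experience elsewhere is mixed, so the map alone does not settle this. She should transfect each reporter beside its parent and measure tat/rev RNA relative to gag, together and individually. Low levels, a poor response to PMA and ionomycin, and rescue by supplied Tat would indicate that the extra latency is artificial.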